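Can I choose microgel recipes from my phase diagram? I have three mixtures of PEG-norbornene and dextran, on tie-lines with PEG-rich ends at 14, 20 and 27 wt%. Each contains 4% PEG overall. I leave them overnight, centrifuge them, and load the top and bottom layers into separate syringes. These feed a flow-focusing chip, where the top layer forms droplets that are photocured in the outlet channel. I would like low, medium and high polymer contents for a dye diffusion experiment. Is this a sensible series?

Best answer: Yes, use the PEG-rich endpoints as you planned.

Endpoints can mislead when the whole PEG-dextran mixture is vortexed and cured straight away. Vigorous mixing seems to partly homogenize the phases, and the resulting polymer content follows overall PEG. Made that way, your three 4% recipes could come out much alike.

Your layers, however, equilibrate overnight and enter the chip from separate syringes. The liquid forming each droplet is already the equilibrium PEG-rich phase, and it meets the phase with which it was equilibrated. That is exactly what a tie-line describes, so expect about 14, 20 and 27% PEG at the moment of curing.

Pair each top layer with its own bottom layer, run the chip at the temperature used for equilibration, and keep the thiol-to-norbornene ratio and light dose consistent. The particles will swell when washed, so measure their final polymer content by thermogravimetry if your diffusion analysis needs it. A packed pellet will read lower than the particle interiors because it also holds water between particles.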